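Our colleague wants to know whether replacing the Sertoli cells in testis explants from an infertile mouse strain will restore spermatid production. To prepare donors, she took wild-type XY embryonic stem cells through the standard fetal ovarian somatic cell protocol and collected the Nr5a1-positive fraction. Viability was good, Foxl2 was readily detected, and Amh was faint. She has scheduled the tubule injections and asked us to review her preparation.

Remake the donors with 20 μM IWR1 added on day 4 to inhibit WNT. Her present cells are ovarian in character, so a failed rescue would say nothing about Sertoli replacement.

She should retain 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably with 10% KnockOut Serum Replacement. BMP4's pro-ovarian reputation is no reason to withdraw it, since functional Sertoli-like cells develop alongside it. Around day 8, she should sort Nr5a1-high, Sox9-high, PDGFRα-negative cells and verify AMH. Functional evidence remains limited, so she should also test these donors in Sertoli-depleted explants from healthy mice.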